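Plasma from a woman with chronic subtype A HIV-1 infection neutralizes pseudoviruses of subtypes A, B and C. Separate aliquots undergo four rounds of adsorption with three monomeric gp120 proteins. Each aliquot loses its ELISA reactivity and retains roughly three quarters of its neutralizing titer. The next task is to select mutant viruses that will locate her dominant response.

Always include N332-supersite mutants alongside those for other sites. Although well-known N332 monoclonals bind gp120, monomers may fail to deplete roughly half of broad plasmas targeting this region. Compare parental titers with titers against single and double glycan knockouts, because adjacent glycans can substitute for one another. Losses recurring in at least four strains, ideally across subtypes, support N332 dependence however little the adsorption removed. The frequency of this mismatch is uncertain, and some laboratories have not seen it, so establish it locally by recording both results for each plasma.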